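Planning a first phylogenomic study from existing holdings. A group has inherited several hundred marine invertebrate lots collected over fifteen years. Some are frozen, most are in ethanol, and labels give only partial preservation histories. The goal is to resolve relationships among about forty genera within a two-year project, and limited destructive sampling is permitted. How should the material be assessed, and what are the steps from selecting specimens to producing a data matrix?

I'd plan around target capture, which tolerates mixed preservation, and let a pilot decide how much transcriptomes can contribute.

First inventory the lots, recording identification, age, storage temperature, ethanol strength and any suspicion of formalin. Choose two species per genus where possible, including type species, plus backups and several outgroups. Photograph vouchers, refresh weak ethanol and keep frozen material frozen.

Pilot about 24 specimens spanning taxa and preservation histories, taking 5 to 20 mg of muscle or other gut-free tissue. Use CTAB for mucus-rich animals. Measure DNA yield and fragment size, and barcode to catch mislabelling. Test RNA too, including from ethanol lots, where it sometimes survives for years. Sequence a few libraries before committing, because locus recovery is the real test.

Use published UCE or exon baits if they suit your group. Otherwise, design baits from six to ten transcriptomes spread across it. If most genera give good RNA, simply sequence transcriptomes at about 30 million read pairs each. For genomes under about 1 Gb, shotgun sequencing at 20 to 30-fold coverage is a good alternative.

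Assemble with PHYLUCE or HybPiper, remove contaminants and paralogues, align with MAFFT, and trim. Build matrices at 50% and 75% occupancy, then compare IQ-TREE and ASTRAL trees, checking that samples don't cluster by preservation. Aim to finish the pilot by month five and sequencing by month fourteen, leaving time for replacements.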